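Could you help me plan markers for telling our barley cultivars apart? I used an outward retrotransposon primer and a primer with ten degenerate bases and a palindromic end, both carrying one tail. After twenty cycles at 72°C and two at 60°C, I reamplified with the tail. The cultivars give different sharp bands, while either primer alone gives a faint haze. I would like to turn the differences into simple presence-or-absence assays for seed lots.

Go straight to cloning the bands that differ, because they are probably insertion junctions. Counting possible degenerate primer sites in barley would suggest rebuilding everything with nested primers, but that count greatly exaggerates background. An unrelated fragment must be primed twice by a very dilute set of matching variants, while your linearly enriched flanks need this only once. Two permissive cycles leave little opportunity for the double event, and your controls agree.

1. Hold the permissive stage at two cycles. For more markers, screen at least four palindromic ends separately, since extra cycles invite false candidates.
2. Clone before sequencing, as both ends carry the tail.
3. Check that each read continues past your primer through the element's end into new DNA. This matters because the approach rests on one maize transposon family and its mechanism is inferred.
4. Design a primer in unique flanking sequence and pair it with an element primer, including an internal amplification control.
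5. Test each assay on all cultivars. The display may miss insertions, so a missing band does not prove absence.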